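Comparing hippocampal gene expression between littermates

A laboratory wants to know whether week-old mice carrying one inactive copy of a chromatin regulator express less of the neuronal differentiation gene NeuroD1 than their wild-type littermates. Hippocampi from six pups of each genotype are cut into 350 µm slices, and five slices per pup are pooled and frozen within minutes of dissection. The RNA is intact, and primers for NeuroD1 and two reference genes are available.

The history of the tissue determines how this measurement can be read. When postnatal hippocampal slices are maintained in culture, bulk NeuroD1 mRNA can remain close to its initial level for two weeks although granule cell production falls by about nine tenths. Untreated cultures are better followed with DCX and Hes5, which drop to roughly half by day 3 and to 20–30% later.

These slices, however, were frozen within minutes. They spent no time in culture, so their RNA represents the hippocampus as it was in the pup. NeuroD1 is an appropriate target, and ordinary relative quantification answers the question.

1. Treat the RNA with DNase and reverse-transcribe equal amounts from each pup, processing both genotypes together.

2. Run a dilution series for each primer pair to confirm that efficiencies are similar and close to 100%. Check for a single product.

3. Amplify each sample in triplicate, including controls without template and without reverse transcriptase. Confirm that neither reference gene shifts with genotype.

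4. Average the technical replicates. For each pup, subtract the mean Ct of the two reference genes from the NeuroD1 Ct to obtain ΔCt.

5. Subtract the mean wild-type ΔCt from each value to obtain ΔΔCt. Relative expression is 2^−ΔΔCt, so a ΔΔCt of one cycle corresponds to half the wild-type level.

6. Compare genotypes using the ΔCt values, treating the pup as the experimental unit and accounting for litter. Report the fold change with its confidence interval.

A lower value in the mutants can be read as reduced hippocampal NeuroD1 expression in vivo. As with any bulk measurement, it could reflect fewer expressing cells or less transcript per cell. Counting NeuroD1-positive nuclei in fixed sections helps to distinguish the two.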